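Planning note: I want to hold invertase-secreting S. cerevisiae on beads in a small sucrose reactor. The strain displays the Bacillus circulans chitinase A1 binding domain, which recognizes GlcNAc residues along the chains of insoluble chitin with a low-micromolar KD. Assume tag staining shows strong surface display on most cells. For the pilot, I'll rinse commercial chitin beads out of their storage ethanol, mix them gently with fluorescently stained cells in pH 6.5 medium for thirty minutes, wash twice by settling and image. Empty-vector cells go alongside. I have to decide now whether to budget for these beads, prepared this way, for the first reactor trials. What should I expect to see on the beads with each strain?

You have strong display on most cells and a domain that recognizes insoluble chitin, which is what the beads offer. A low-micromolar affinity is modest for one molecule, but a yeast cell touching a bead can engage many domains at once. They would all have to release together for it to leave, so two washes by settling should remove mostly unattached cells.

Yeast walls contain chitin too, which could occupy the domain or link cells together, and tag staining wouldn't reveal that. However, this chitin is a minor component, concentrated at bud scars and otherwise largely buried beneath mannoproteins. Some small clumps seem more likely than a loss of binding.

The preparation raises little concern. Rinsing removes the ethanol, pH 6.5 is mild, and thirty minutes of mixing allows plenty of contact. Sucrose and the sugars invertase releases are poor substitutes for a chitin surface, so they shouldn't compete. Cells may settle alongside the beads without attaching, but your empty-vector sample will show that background.

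The image itself needs a little thought, because the camera records dye wherever it ends up. Calcofluor white or labeled wheat germ agglutinin would also bind the beads, so carryover could make both samples glow and obscure the cells. Any fluorescence from the beads themselves should be diffuse and easy to distinguish from bright ovals a few microns across.

I would budget for these beads, prepared as you describe. Expect many display cells attached around each bead's outer surface, probably unevenly, and mostly bare beads with occasional stragglers for the empty vector. Use a cytoplasmic stain with the excess washed out, and judge attachment by counting individual cells on the beads. I'm fairly confident you will see a clear difference in the pilot, though less sure how well coverage will last through growth and stirring, which the first reactor trials will tell you.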